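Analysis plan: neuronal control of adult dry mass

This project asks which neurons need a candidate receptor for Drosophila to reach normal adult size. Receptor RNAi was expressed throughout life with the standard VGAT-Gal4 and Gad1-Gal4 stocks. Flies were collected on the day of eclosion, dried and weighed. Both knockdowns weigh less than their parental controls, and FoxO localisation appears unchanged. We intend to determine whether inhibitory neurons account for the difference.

Mass at eclosion largely reflects larval growth, so larval expression governs our interpretation. At that stage these drivers mark different populations that only partly contain GABA, and VGAT-Gal4 alone includes the growth-regulating insulin-producing cells (IPCs). We will therefore not count matching weights as evidence of a shared cell type.

Reporter expression will be compared with Ilp2 and GABA staining in larvae and, separately, in adults, because larval patterns may not persist. Ilp2-Gal4 knockdown will proceed despite the FoxO result, as IPCs may influence size without acting through insulin-like peptides.

The primary comparison will be VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, which blocks Gal4 in IPCs. For each sex and background, we will calculate the deficit as matched control mass minus knockdown mass. An abolished deficit will implicate IPCs, a reduced one will suggest several sites, and an unchanged one will point to other cells. This application to VGAT-Gal4 is unproven, so we will confirm reporter loss in IPCs.

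Any claim about GABAergic neurons will additionally require an intersectional experiment verified by GABA staining.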